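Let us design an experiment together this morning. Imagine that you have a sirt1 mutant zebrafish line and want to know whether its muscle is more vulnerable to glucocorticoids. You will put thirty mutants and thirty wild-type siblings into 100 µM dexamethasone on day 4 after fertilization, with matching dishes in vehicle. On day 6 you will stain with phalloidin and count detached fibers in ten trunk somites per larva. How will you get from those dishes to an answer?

A hasty result would tell you that the mutation makes no difference. After this course, larvae have switched on atrophy genes, but their stained fibers look intact. Fix them straight from the drug and you may be comparing zero with zero.

What matters most is to finish with a heat challenge. After it, treated wild types show mild detachment, and sirt1 mutants show more.

First, divide each genotype four ways: drug or vehicle, each heated or unheated. Raise extra larvae to fill those groups, since you need them to tell the drug's contribution from damage done by heat alone.

Second, don't warm anyone beforehand. Two hours at 37 °C reduces later detachment after short dexamethasone courses with etomoxir and chloroquine, so keep your fish at 28.5 °C.

Third, when treatment ends, hold the challenge groups awake at 39 °C for one hour, leaving the others at 28.5 °C. Watch that both genotypes swim comparably. Swimming might strain weakened fibers, or heat might injure them directly, and that question is unsettled.

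Fourth, fix promptly, stain, and count on coded slides, looking for fibers that have recoiled from the somite boundaries.

Fifth, read your controls. If wild types in vehicle are damaged, shorten the challenge. If nothing detaches anywhere, measure fbxo32 and trim63a in unheated siblings to confirm that the drug induced them.

Is this sure to work? No. It is a workable assay, but it has not been established that it separates genotypes better than direct fixation. Your unheated groups let you see how the two compare in your own line. Nor can you assume that detachment tracks muscle mass or strength.

So run all four conditions for each genotype, compare how much detachment the drug adds, and report your finding as susceptibility to detachment under heat challenge.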